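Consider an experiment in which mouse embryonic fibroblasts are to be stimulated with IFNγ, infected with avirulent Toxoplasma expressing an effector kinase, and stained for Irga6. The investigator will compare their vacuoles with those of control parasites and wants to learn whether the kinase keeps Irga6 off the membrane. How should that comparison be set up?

Make the main comparison at 0.3 U/ml IFNγ, in a titration that also includes your routine dose. The reason lies in how a stained vacuole becomes a result.

First, IFNγ induces the Irga6 that will load, so the dose sets the conditions under which the effector acts. For type I ROP18 in CTG, the reduction is greatest at 0.3 U/ml and undetectable above about 3 U/ml. Whether other effectors behave this way is unsettled, but start there and check that control coats are measurable.

Next, each vacuole accumulates an amount that depends on the parasite strain as well as the kinase. Isolating the kinase's contribution therefore takes kinase-dead and empty-vector controls in the same background.

Finally, scoring turns that amount into yes or no. Any loss that leaves a vacuole above the threshold disappears from the count, so measure intensity on about 40 vacuoles per condition and give both readouts.

Base the verdict on low-dose intensity, increasing IFNγ only if the controls are too faint to quantify.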